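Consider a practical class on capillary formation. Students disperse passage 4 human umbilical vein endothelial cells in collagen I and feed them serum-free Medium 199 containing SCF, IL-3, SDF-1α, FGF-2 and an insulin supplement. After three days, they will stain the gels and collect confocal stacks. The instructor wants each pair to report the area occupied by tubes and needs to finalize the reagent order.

The choice of medium follows from the identity of the cells. Human dermal lymphatic endothelial cells given only these five factors in serum-free gels tend to make cords that appear to disassemble. For them, forskolin, IBMX, SB239063 and tubacin are included from the initial feeding to obtain open networks. Umbilical vein cells, however, are blood endothelial cells, for which the five-factor medium was developed. The class can use it as written.

Cast the gels, let them set for 30 minutes, and add medium containing the insulin supplement, FGF-2 at 50 ng/mL, and the other three factors at 40 ng/mL each. Refresh it after two days and fix after three. Students should label CD31, inspect cross-sections for a space bounded by endothelium, and trace tube area in fields assigned before they look at the gels. Fields from one gel are averaged, since they are not independent cultures.

There is no reason to order the four drugs. They would add expense and alter signaling in cells that already build tubes without them.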